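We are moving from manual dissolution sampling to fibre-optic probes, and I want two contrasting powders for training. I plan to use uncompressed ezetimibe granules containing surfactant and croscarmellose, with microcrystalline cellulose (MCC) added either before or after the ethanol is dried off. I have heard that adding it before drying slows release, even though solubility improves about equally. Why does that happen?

It does slow release: expect half as much early on, which is below even a dry blend. Solubility tells you how much can dissolve, without guaranteeing speed. Most likely the drug gets lodged in a cellulose matrix and escapes gradually, though a little extra crystallinity or sluggish granule breakup could be involved.

The direction differs across labs using different drugs, so verify your pair against a dry blend, reading the probes at 10 and 45 minutes in triplicate. For your fast powder, load only the croscarmellose and add MCC once it is dry.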